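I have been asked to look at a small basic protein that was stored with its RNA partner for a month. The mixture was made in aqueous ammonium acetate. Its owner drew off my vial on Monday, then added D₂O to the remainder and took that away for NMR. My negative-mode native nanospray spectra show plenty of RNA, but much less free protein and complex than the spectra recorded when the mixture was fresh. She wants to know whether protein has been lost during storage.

My vial was filled before the D₂O went in, so both sets of spectra came from ordinary water. That order matters. Had I been given the NMR leftovers, I would distrust this pattern, because D₂O can almost wipe out a protein's negative ions while leaving RNA visible. The likely reason is that sodium adducts spread the protein over many weak peaks. I would then need a matched H₂O sample, and might try a tip of about 1 µm or some in-source activation, in addition to the ammonium acetate already present.

With no heavy water in my vial, a solvent series would tell me nothing useful. I will treat the decline as a possible real loss and do the routine work. First I will repeat the measurement with a fresh emitter at the original settings, to exclude a poor spray. Next I will look for protein fragments in the spectrum. Finally I will spin an aliquot and run the supernatant and any pellet on a gel beside a known amount of protein, since peak heights alone do not give concentrations.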